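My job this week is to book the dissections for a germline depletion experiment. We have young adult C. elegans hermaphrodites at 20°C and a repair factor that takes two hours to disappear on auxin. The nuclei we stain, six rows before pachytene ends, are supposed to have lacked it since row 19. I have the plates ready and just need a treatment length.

The essential step is to split the route at row 12 and divide each piece by its local speed, counting back from where rows narrow to two nuclei. Seven mid-pachytene rows at 0.79 rows per hour take about 9 hours. Six late-pachytene rows at 0.57 take about 10.5. With the two-hour lag, I need roughly 21 hours of auxin.

One row per hour would have given me 15 in total. That average hides the slowing of older nuclei, and mine would have kept the factor until about row 14.

The speeds are only lightly tested, so I'd like our own. I can photoconvert three rows of H2B::Dendra2 at 405 nm, leave the worms on auxin for 10 hours, and divide the movement of the band's center by that time. I need five or more gonads per region and independent repeats. Otherwise, I'll book 18, 21 and 24 hours.

I'll also measure pachytene length in age-matched siblings at the start and finish, since it grows, and report fractional positions both ways.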